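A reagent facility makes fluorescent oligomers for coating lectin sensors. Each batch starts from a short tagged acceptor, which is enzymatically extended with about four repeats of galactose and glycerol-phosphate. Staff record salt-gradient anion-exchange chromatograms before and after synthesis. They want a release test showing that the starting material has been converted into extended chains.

Retention arises from the whole molecule's interaction with the resin. Suppose galactose advances elution by a and glycerol-phosphate delays it by b. After n repeats, the shift is roughly n(b − a). On short chains, a can approach b, so even five repeats may barely register. Single transfers escape this cancellation, and longer polymers outgrow it.

Release should therefore depend on sieving. Run batches on 25% polyacrylamide beside acceptor and short standards, confirm those separate, and look for extended bands by fluorescence, then Alcian blue–silver staining. Evidence covers one column type, so test yours with the standards.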